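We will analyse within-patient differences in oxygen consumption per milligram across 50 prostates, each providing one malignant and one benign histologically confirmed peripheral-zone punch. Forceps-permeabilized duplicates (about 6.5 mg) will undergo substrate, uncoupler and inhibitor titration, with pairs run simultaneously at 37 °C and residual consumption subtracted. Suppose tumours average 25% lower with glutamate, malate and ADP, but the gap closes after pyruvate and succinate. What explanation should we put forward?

Forceps open the plasma membrane, but they can also damage mitochondria or leave some cells sealed, and gland-rich tumour may tease apart differently from fibromuscular benign tissue. Wet weight likewise includes stroma and luminal fluid that consume little oxygen. To explain the result, these effects would have to remove a quarter of tumour activity with glutamate and malate yet none once further substrates were added. Cytochrome c loss, poor ADP access or fewer mitochondria per milligram should persist or become more limiting at higher flux, so recovery in the same pieces argues against them.

The medium also acts on this tissue. Benign peripheral zone is rich in zinc and citrate, and the usual EGTA could relieve zinc inhibition of aconitase while malate promotes citrate exchange, giving benign samples extra fuel. However, roughly 10 nmol of citrate per milligram would yield only about 30 μM in a 2 mL chamber, even before washing. Beside millimolar added substrates, that is unlikely to produce the gap.

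The substrates themselves test more than complex I. Glutamate needs its carriers and transamination or dehydrogenation, while malate supplies the oxaloacetate for transamination. Pyruvate provides another route to NADH, and succinate bypasses complex I through complex II. A low initial rate could therefore reflect either restricted NADH supply or restricted NADH oxidation, which the separate titration steps can help distinguish.

The explanation to put forward is a shift in substrate use: tumours have lower glutamate- and malate-supported phosphorylating respiration, with pyruvate and succinate making up the difference and combined capacity per milligram preserved. Recovery on adding pyruvate points to a limitation in glutamate handling upstream of complex I. A gap that persists until succinate points to a broader NADH-pathway limitation, possibly at complex I. The uncoupled rate after rotenone will show whether succinate capacity is actually increased or is simply sufficient to fill the shortfall.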